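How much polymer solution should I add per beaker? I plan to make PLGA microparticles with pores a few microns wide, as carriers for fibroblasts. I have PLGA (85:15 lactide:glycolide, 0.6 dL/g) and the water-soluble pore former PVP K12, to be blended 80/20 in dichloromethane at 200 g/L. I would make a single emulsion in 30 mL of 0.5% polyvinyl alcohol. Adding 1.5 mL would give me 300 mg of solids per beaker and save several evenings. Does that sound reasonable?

Best answer: The pores in these particles form as the droplets harden and the PVP leaves, and their size depends on how much polymer solution, or oil, you put into the bath. With 80/20 PLGA/PVP in dichloromethane, they are submicron at 1% oil to water by volume, micron-scale at 2–2.5%, and small or absent from 3%. Your 1.5 mL is 5%, so it would give you fairly dense particles. The likely reason is that PVP escapes before the PLGA sets, though that explanation is unconfirmed.

Use 0.6–0.75 mL per beaker and run more beakers.

1. Dissolve 160 mg of PLGA and 40 mg of PVP per millilitre of solution in dichloromethane.
2. Inject 0.75 mL into 30 mL of 0.5% w/v polyvinyl alcohol.
3. Homogenize for one minute at 10,000–13,000 rpm.
4. Let the solvent evaporate overnight at room temperature.
5. Freeze-dry, wash out the PVP, and keep the 40–100 µm sieve fraction.
6. Measure the pores by scanning electron microscopy. Fracture a few particles, since a skin can hide the interior.

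If you later want wider pores, use 0.6 mL and more PVP. A 70/30 PLGA/PVP blend gives several microns, and 40/60 gives tens of microns. You can also etch for 0.5–3 minutes in a 30/70 v/v mixture of 0.25 M sodium hydroxide and ethanol, then dilute fiftyfold in water. Watch the clock, because five minutes destroys the cores of 70/30 particles. Etching won't rescue an overloaded beaker, as even particles made at 2.8–3% stay comparatively dense.

Should your pores come out too fine, make 1%, 2%, 2.5% and 3% batches from one stock, at one speed, in matching beakers. Repeat and adopt a middle winner, extend the series past an end winner, and turn to PVP content or etching if they all look alike.

For your 300 mg of solids, set up two beakers with 0.75 mL each.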